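# Comparing fluorescein-labelled silica before and after PEG-PEI coating

## Coated particles are much dimmer

Adsorbing poly(ethylene glycol)-polyethyleneimine (PEG-PEI) onto mesoporous silica with co-condensed fluorescein isothiocyanate (FITC) makes it roughly 5 to 20 times dimmer in HEPES at pH 7.2. The surface turns positive, which might suggest a higher local pH and brighter fluorescein, yet the signal falls. Calibrating against bare particles in this buffer therefore badly underestimates coated ones.

PEI may trap protons and acidify the dye's surroundings, but this has not been shown. Quenching by amines or dye loss during coating could also explain the drop.

Dimming occurs in both spheres and rods at about 13% polymer by weight. It can differ severalfold at the same loading, so do not borrow another formulation's correction factor. Whether it extends to other dyes, grafted PEI or serum-containing media is not established.

Measure each formulation's brightness at 1 mg/ml particles in 25 mM HEPES, pH 7.2, exciting at 488 nm and recording peak emission.

## Tell dimmed dye from lost dye

Compare coated particles with a control processed without polymer, before and after the digestion below. If they match in buffer, compare directly there. If digestion closes a gap, the dye was dimmed, so digest and use matched standards. If the gap remains, test the washes for dye and recheck sensitivity. Without this check, digest and use matched standards.

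## Quantify liquid samples against matched standards

Separate standards for each formulation account for its brightness whichever cause applies. Alkaline digestion is a workable preparation, though it is not established that it equalises bare and coated signals.

1. Serially dilute each formulation's own dosing suspension in the sample medium.
2. Add one volume of 10 M NaOH to nine volumes of each sample, standard and blank, giving 1 M.
3. Rock overnight to dissolve the silica.
4. Read everything together at 490 nm excitation and 520 nm emission.
5. Calculate concentration as (signal − blank)/slope, using that formulation's standard curve.

The reading includes any dye that leaked from particles during the experiment, so it does not prove that a sample held intact particles.

## Interpret fluorescence in cells

Coated particles remain detectable in cells and can give more signal there than bare ones. Brightness in buffer does not establish brightness inside cells, so do not use it to convert flow cytometry or microscopy intensities into uptake ratios. Report cellular fluorescein signal qualitatively, and use an independent, fluorescein-free method when you need a numerical uptake comparison.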